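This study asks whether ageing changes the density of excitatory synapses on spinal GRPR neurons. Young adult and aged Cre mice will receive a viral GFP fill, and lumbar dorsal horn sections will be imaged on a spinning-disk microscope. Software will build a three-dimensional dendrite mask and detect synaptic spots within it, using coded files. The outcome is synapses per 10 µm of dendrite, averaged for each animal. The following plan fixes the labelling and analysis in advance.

The usual first choice would be to detect Homer spots inside the mask, with a threshold tuned on the surrounding neuropil. Many synapses on GRPR neurons would fall below it, since their Homer signal is far weaker than their neighbours'. Lowering the threshold would admit background, and the losses cannot be assumed to cancel between ages.

Both groups will therefore receive Cre-dependent PSD95-tagRFP virus mixed with the fill and will be perfused after the same interval of about 18 days. Dendrites lacking either construct will be excluded, so that failed transduction is not read as synapse loss. Spot detection will run on tagRFP, with spines included in the mask. Density will be calculated as 10 × punctum count ÷ dendritic length in micrometres.

Before decoding the files, we will inspect whether most spines contain a spot and whether spots face glutamatergic terminals. Each age will have fill-only controls for spine density, because PSD95 overexpression can affect synapse number. Results will be described as tagged synapse densities, as complete labelling has not been established.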